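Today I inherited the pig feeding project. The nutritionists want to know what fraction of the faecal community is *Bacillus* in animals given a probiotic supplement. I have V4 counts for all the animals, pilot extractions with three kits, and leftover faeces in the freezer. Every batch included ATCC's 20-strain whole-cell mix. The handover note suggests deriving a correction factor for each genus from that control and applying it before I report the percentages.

A quick correction could understate *Bacillus* in these pigs severalfold. This particular control can read above 30% *Bacillus* where about 6% is expected, even with kits that recover other material well. Dividing by that excess would carry a peculiarity of the product into every animal, and switching to whichever kit best matches the label could mislead me too.

Before estimating anything, I need duplicate extractions of this mock and another supplier's *Bacillus*-containing cell mock with all three kits, plus blanks and matching DNA standards. I will weight cell fractions by 16S copy number, normalise them, and compare observed with expected shares for each genus.

Should every kit show a severe excess only in ATCC, I will document it and use that mock for neither ranking nor correction. If our production kit recovers the second mock within about threefold, I can report uncorrected read shares, noting that shared bias remains possible. If it alone fails both, I should re-extract. The anomaly is sparsely documented and may vary by lot, so I will also request *Bacillus* qPCR.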